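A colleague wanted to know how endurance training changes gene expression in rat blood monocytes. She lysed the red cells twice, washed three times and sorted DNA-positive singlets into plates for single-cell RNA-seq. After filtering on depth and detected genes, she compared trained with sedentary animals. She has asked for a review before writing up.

The analysis needs a globin covariate. Red cells surviving lysis lack nuclei, so they can pass the gate beside monocytes. Perhaps two-fifths of passing wells carry globin, some heavily, which distorts expression and makes discarding them costly. She should average log(counts per million + 1) over the adult alpha and beta globin genes for each well, cut the histogram at its valleys, and refit with those tiers in the model. Without valleys, she should use the score itself. That frequency rests on limited mouse evidence, so she must measure it in her rats.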